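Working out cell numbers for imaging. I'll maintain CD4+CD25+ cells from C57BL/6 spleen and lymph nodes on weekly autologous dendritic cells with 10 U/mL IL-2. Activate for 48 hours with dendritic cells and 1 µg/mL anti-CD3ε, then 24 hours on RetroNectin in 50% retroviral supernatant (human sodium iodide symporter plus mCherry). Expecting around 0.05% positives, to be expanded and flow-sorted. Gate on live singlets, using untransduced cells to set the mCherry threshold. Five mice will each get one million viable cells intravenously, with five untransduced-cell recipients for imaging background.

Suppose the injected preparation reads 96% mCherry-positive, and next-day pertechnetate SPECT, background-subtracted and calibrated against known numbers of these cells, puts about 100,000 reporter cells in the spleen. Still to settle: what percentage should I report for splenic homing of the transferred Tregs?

I start with what SPECT detects, which is pertechnetate, whether inside reporter cells, in splenic blood or spilling over from the stomach. If no reporter cells had arrived, the spleen should resemble those of the untransduced-cell recipients, and subtraction would leave about zero. A clear excess therefore points to living cells with working symporter. Converting it to cell numbers assumes comparable uptake in the standards and in the mouse, so I would treat 100,000 as approximate.

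Next I wonder about the 0.05% starting frequency. At that level, autofluorescent events could contaminate the sort, and an unenriched dose would contain only 500 reporter cells. But the injected preparation reads 96% positive against an untransduced threshold, so the relevant denominator is 960,000. The initial efficiency no longer enters the calculation.

Could that narrow bottleneck have favoured contaminating conventional T cells? It could, and mCherry says nothing about lineage, so I would document Foxp3 in the final preparation. To shift the percentage much, however, contaminants would have to be both abundant and different in their homing, and nothing here indicates that.

I would report about 10%, since 100,000 divided by 960,000 is 10.4%. I would describe it as the SPECT-estimated fraction of injected reporter-positive cells present in the spleen one day after transfer. Applying it to the whole dose also gives about 10%, because the unlabelled 4% can make little difference.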